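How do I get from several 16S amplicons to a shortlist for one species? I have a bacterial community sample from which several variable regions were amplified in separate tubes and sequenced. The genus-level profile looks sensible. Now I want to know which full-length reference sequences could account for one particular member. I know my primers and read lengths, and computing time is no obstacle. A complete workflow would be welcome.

Use a mixture model such as SMURF, and make the all-region result compete with each single-region result.

You might expect added regions only to remove candidates. However, the model fits read counts and assumes that each reference contributes equally to all regions it amplifies. PCR bias creates surpluses that it may assign to references predicted to amplify only in the overrepresented region. Read errors also attract nearly identical references.

1. Prepare the database for your primers and read length, permitting two mismatches per primer.
2. Remove reads below 0.01% of their region's total. Drop references that match a region's primers perfectly yet have no reads there. Be aware that a shallow library can thereby remove a real but rare organism.
3. Fit the entire community once per region and once with all regions, without changing settings. This is the essential step.
4. From every fit, extract all groups of indistinguishable references belonging to your species. Keep minor groups, because errors or differing gene copies can scatter one organism among them.
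5. Divide each group's frequency evenly among its references, then scale the values to total one for the species. With these as p, compute ambiguity = exp(−Σ p ln p). Four equally weighted references would score four.
6. Take your provisional shortlist from the lowest-scoring fit, and publish the score of every fit.
7. If a single region wins, compare the species' counts across regions and see whether the joint fit's additions amplify in only one.
8. Test the shortlist against the other regions' reads and, if you can culture the organism, its full-length Sanger sequence.

Combining usually improves the average, and many regions can improve it greatly. With two, perhaps a third or more of species may still favor one region. Evidence for that fraction is thin, so rely on your own comparison. Picking the narrowest fit is also unvalidated, and every fit will miss a sequence your database lacks.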